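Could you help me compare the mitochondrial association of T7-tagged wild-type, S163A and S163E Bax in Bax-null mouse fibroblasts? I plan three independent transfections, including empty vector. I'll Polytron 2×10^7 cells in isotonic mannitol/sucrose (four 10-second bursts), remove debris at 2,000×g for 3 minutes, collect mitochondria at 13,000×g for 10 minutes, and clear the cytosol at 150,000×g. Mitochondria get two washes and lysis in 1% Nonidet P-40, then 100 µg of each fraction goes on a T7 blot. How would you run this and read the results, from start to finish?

My first thought is Nonidet P-40, which changes Bax conformation and promotes oligomerization. Here it arrives after separation, so it cannot move Bax between fractions. Mannitol and sucrose should preserve the organelles, while the washes may strip loosely bound Bax, so I am measuring stable association.

The Polytron could heat or fragment mitochondria, and pellets trap cytosol. However, two washes dilute trapped protein greatly, and 150,000×g removes membrane fragments. Residual contamination would have to differ substantially between constructs to reverse their ranking, which seems unlikely.

I would harvest all transfections at the same early time, including floating cells, because Bax expression can itself trigger apoptosis. I would save whole lysate, fractionate cold with protease and phosphatase inhibitors and no detergent, and record each fraction's total protein. Then I would blot for T7 within the linear range, alongside COX IV and LDH, using empty vector to identify background bands.

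Your design should work. I would compare mitochondrial-to-cytosolic ratios with wild type at similar expression, weighting by total fraction protein for percentages, since 100 µg represents more cells in the mitochondrial lane. A higher ratio for S163E and a lower one for S163A would support phosphorylation favouring association, while similar ratios would indicate little effect under these conditions.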